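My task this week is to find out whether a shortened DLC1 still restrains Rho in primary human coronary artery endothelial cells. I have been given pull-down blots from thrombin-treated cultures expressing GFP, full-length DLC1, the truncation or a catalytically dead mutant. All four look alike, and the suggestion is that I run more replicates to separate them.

More blots may never separate them, because even full-length DLC1 can stop basal Rho activation without reducing total RhoA-GTP. I should coexpress dT-2xrGBD, which travels to endogenous active Rho, and watch it reach the basal membrane by total internal reflection fluorescence (TIRF) microscopy. For each cell, I will divide background-subtracted mean footprint intensity 2 minutes after thrombin by its prestimulus mean. An inhibitory truncation should stay flat, like full-length DLC1, while GFP and the dead mutant rise. Support for this effect is still sparse, so I will pilot full-length DLC1 against the controls first.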